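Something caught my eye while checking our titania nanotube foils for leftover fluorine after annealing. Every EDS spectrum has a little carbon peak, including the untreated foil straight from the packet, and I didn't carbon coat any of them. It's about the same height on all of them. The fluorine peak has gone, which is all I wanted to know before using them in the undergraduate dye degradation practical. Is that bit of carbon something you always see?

Yes, a small carbon peak turns up in almost every EDS spectrum. It comes from the thin hydrocarbon film that surfaces pick up from air and packaging, plus a little deposited by the beam. Seeing the same amount on the untreated foil tells you that your processing hasn't added anything noticeable.

It won't interfere with the dye degradation, so with the fluorine peak gone, go ahead and use the foils.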